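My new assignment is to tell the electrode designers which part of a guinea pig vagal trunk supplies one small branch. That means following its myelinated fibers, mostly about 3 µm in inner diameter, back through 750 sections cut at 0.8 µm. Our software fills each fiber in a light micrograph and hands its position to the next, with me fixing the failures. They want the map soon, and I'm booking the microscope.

I'll book enough time for all 750. Below about 4 µm, fibers easily wander off the transferred seed, whatever a straight-tube tilt estimate promises. Skipping raises failures per step faster than it removes steps, so alternate sections would mean roughly a third more fixes, and every third nearly half more. Those amounts are thinly supported, so before omitting anything I'll run the same representative fibers through one short length at all three spacings and compare total stops. Unless that favors skipping, the map gets built from every section.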